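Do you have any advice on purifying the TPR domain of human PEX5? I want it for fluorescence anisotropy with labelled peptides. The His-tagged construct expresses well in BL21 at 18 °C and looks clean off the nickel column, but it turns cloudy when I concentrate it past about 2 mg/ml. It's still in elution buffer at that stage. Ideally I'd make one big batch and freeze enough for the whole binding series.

Get it out of the elution buffer before concentrating. High imidazole, leached nickel and oxidising cysteines are the likeliest reasons for the clouding. Add 1 to 2 mM EDTA to the eluate, then promptly desalt or dialyse into 25 mM HEPES pH 7.5, 150 mM NaCl, 1 mM TCEP and 10% glycerol. I'd follow with Superdex 75 or 200 and keep only the monomer peak, since aggregates scatter light and distort anisotropy.

You may not need to concentrate much. For a domain of about 35 kDa, 2 mg/ml is nearly 60 µM, ample for peptides binding in the nanomolar to low micromolar range. Measure weaker ones by competition against a tight labelled peptide.

If you do need more, spin in short bursts at 4 °C and mix between them, because protein piles up at the membrane. If it still clouds, test small portions with 300 mM salt or 50 mM each of arginine and glutamate, then try removing the His tag.

One big batch is sensible. Snap freeze single-use aliquots in liquid nitrogen and store at −80 °C, first comparing binding for a fresh and a thawed sample. After thawing, spin hard for 10 minutes and remeasure A280. Include 0.01% Tween 20 in the assay buffer so that dilute protein and peptide don't stick to the plate.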